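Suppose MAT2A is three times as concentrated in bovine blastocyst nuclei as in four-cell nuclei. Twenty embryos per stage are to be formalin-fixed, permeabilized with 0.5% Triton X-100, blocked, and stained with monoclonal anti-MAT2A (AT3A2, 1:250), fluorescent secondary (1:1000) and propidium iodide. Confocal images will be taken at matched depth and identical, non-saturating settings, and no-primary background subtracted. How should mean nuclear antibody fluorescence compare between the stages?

Your confocal measures fluorescence from a small optical volume, so mean nuclear intensity follows concentration. Nuclei at both stages are roughly 7 to 15 µm across, compared with an optical section of about 1 to 2 µm. Their different sizes should matter little if you measure central sections at matched depth.

I would first check whether antibody could run short or arrive too slowly. Assuming a stock near 1 mg/ml, 1:250 gives roughly 25 nM, or about 1 pmol in a 50 µl drop. Twenty embryos of roughly 1 nl each, even with a generous 1 µM MAT2A throughout, contain only about 0.02 pmol. The primary is thus in about fiftyfold excess, and a typical secondary at 1:1000 is also ample. Diffusion across roughly 60 µm of permeabilized embryo takes minutes to an hour or so, allowing for binding along the way, so ordinary incubations of a few hours or overnight should suffice. With antibody in excess, a similar fraction of epitopes is labelled at both stages, and occupying nearly all of them still preserves the ratio.

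The other concern is binding to another bovine protein, which the no-primary control would miss. If that contributed equally at both stages and matched the true four-cell signal, threefold would shrink to twofold. It would need to be several times stronger to hide the difference. MAT2A is highly conserved in mammals, and its obvious lookalike, MAT1A, is mainly a liver enzyme, so nothing here suggests interference on that scale from this monoclonal.

You should expect blastocyst nuclei to be about three times as bright as four-cell nuclei after background subtraction, perhaps slightly less because of residual nonspecific staining. Compare mean intensities averaged per embryo, since integrated intensity would also reflect nuclear size.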